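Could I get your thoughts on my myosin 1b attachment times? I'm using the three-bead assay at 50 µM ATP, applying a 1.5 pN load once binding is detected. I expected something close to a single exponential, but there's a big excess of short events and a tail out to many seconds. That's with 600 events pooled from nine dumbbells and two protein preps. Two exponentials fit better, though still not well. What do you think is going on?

My best bet is that you're pooling different loads. Myosin 1b detachment slows dramatically under about 1 pN of resistance, so the long tail is expected. I'd check these in order:

1. Load direction may vary with actin polarity, mixing short assisted events with long resisted ones. Get each dumbbell's polarity from its averaged working stroke and regroup.
2. Actual force may vary with baseline drift and binding position. Measure it for each event and bin accordingly.
3. False triggers may add short events. Run the detection over bare pedestals and exclude events ending before the load settles.

Start by plotting survival curves per dumbbell, which also exposes prep differences. Fit by maximum likelihood, allowing for dead time. If the mixture persists, try 1 mM ATP to shorten the rigor wait before invoking another bound state.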